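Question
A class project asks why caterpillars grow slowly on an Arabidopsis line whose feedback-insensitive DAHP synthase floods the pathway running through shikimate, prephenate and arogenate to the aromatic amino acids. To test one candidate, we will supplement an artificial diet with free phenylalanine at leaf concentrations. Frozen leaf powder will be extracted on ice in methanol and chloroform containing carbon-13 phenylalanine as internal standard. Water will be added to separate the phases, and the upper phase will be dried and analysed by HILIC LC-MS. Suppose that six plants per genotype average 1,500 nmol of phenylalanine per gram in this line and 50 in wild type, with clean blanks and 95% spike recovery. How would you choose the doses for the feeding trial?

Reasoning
Taken at face value, your numbers suggest adding 50 and 1,500 nmol per gram of diet, about 8 and 250 micrograms of phenylalanine. That assumes the phenylalanine in the vial was already phenylalanine in the leaf.

Contamination is unlikely given the clean blanks, and the labelled standard should correct losses and ion suppression. Protein breakdown in cold methanol and chloroform is a poor explanation for a thirtyfold difference. None of those checks, however, detects phenylalanine being made from a precursor during preparation.

This line offers such a precursor. I know from the pathway's chemistry that arogenate readily loses carbon dioxide and water in acid to give phenylalanine. The enzyme that normally performs this step is generally inhibited by phenylalanine, so flooding the pathway upstream could build a large arogenate pool. Prephenate is also labile, but it gives phenylpyruvate, so it is less of a concern.

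You add no acid and extract on ice, which argues against conversion. Yet the extract is unbuffered, contains the leaf's own acids, and is concentrated to dryness. Arogenate could convert then, or in an acidic injection solvent, while spike recovery remained at 95%. Wild type, with little precursor, would hardly be affected. Nor could you count on the same conversion in the caterpillar, whose midgut is typically alkaline.

I think phenylalanine is probably elevated in this line, but there is a substantial risk that 1,500 overstates it, perhaps severalfold. Feeding that dose could then implicate phenylalanine at a level the insects never encounter.

Before mixing diet, I would split powder from both genotypes and extract it with mildly alkaline buffering maintained through drying and injection, deliberately acidifying a portion for comparison. If acid raises phenylalanine well above the protected value, the leaf contains a labile precursor, most likely arogenate, which becomes another candidate. Then use the protected values as your doses, per gram of fresh diet, with an unsupplemented control and a level midway between them. Keep 1,500 as the top dose only if the protected extraction confirms it.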